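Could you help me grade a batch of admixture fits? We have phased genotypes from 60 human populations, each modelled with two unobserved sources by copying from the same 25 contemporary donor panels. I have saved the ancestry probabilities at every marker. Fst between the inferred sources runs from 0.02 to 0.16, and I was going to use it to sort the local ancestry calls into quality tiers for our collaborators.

Build your grading around how well the donors distinguish the sources. A panel equally related to both offers little guidance, however far apart they are, so source Fst can be nearly unrelated to accuracy.

1. Assign segments to their likeliest ancestry to rebuild partial sources a and b. Set aside fits with almost no minor-source sequence.
2. Estimate Weir–Cockerham Fst, written F, from each source to every panel p. Use site-specific counts, and sum numerators and denominators before dividing.
3. Compute the key quantity, Rst, as the panel average of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]).
4. Rank by Rst, listing expected accuracy and source Fst alongside. Low accuracy and low Rst despite substantial Fst suggest inadequate donors.
5. At the bottom of the ranking, check whether one panel is nearest to both sources.

Avoid hard tiers, because Rst has no established cutoff and tracks expected accuracy only modestly, on limited evidence. Poor panels also encourage overconfidence, which you can measure by simulating admixture and withholding the true sources.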